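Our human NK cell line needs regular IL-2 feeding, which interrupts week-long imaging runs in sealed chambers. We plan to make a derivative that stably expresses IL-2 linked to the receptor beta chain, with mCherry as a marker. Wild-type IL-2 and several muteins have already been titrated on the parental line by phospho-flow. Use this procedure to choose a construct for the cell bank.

Most people would fuse the best soluble agonist, or assume that any ligand will saturate an attached receptor. Yet a potent fusion can leave cells near starvation while a weak one maintains them. Support for this comes from one mouse receptor system, so NK cells need their own screen.

1. Keep the poorly potent muteins in the panel. This matters most, because discarding them may discard the winner.
2. Make every ligand with several linkers of different composition, long enough to bridge the modeled termini. A single linker can hide a good ligand.
3. Stop feeding, retaining fed and starved parental controls. Stain phospho-STAT5 when mCherry appears and near day three to test durability. Include unmarked neighbors to detect cross-activation.
4. Divide the mCherry-positive fraction after five unfed days by that after one. Bank the leader once Bcl-2 and dye dilution agree, since brief signaling does not ensure growth.
5. Investigate failures before raising affinity. Fading signal with SOCS2 and CISH induction suggests feedback. Low signal throughout, with transgene RNA but neither gene induced, warrants comparing surface and total fusion protein.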